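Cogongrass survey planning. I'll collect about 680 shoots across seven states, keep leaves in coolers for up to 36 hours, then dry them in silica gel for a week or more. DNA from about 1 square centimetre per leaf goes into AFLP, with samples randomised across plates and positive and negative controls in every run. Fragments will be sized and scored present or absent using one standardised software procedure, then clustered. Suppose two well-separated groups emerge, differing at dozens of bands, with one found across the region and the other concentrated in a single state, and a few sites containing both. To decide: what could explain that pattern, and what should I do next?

The likeliest explanation is two distinct genetic lineages, plausibly from separate introductions, one widespread and one still localised, meeting at the mixed sites. Next I should map them, quantify their differentiation, look for admixed plants where they coexist, and compare morphology and sequences with native-range material and Imperata brasiliensis to establish their identity and origins.

Could inconsistent AFLP runs create the split? Typical scoring errors affect a few percent of calls and are scattered, which would blur groups. A batch effect could shift dozens of bands together, but it would follow plates, and with randomised samples it would not concentrate in one state. Controls and uniform scoring add further protection, so I will treat the groups as biological.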